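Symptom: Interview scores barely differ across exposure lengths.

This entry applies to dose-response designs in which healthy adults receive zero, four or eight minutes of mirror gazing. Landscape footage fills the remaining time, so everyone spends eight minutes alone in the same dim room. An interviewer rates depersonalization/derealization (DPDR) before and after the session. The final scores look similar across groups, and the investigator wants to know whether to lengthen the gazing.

Likely cause: The filler may be inducing dissociation. Under these conditions, passive landscape viewing can lift DPDR in anyone of average or high trait dissociation. Every group may therefore be getting eight minutes of some induction, which flattens the curve.

Check: Subtract baseline from final DPDR in the zero-minute group. Examine that change at low, average and high trait dissociation, measured on a different day. Low scorers may stay level and dilute the mean. If the others rise, your flat curve does not show that gazing failed.

Fix: Before lengthening anything, swap the footage for a neutral factual article and ask participants to keep reading until told to stop. Hold the room, lighting and total time constant. If the footage interests you, give it its own group. Assess participants promptly, then model condition × time × trait, allowing for repeated interviews.

Limits: Reading can deepen absorption, so keep those items out of the DPDR score. Its record as a control is short, so repeat the check on your new zero-minute group. Adding a task to the footage is an untested remedy.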